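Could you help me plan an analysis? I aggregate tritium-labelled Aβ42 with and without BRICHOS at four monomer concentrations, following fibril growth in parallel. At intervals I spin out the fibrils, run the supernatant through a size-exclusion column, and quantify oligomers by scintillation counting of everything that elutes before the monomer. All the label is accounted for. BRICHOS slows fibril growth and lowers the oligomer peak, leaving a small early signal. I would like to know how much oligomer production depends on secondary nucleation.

You can use the inhibitor comparison in the usual way. It becomes misleading when oligomers are detected by an activity, such as membrane permeabilisation, because an inhibitor can silence particles that have already formed. You are counting labelled peptide. An oligomer gives the same counts whether it is active or not, and one carrying bound chaperone still elutes within your pool.

First, fit the fibril curves globally to find how far BRICHOS lowers the secondary nucleation rate. This also gives you free monomer m and fibril mass M over time.

Next, compare oligomer levels at each reaction's own half-time, so that a delay is not counted as a loss.

Then fit oligomer abundance O at all four concentrations to dO/dt = k₁m^p + k₂m^q·M − k₃O. The terms describe primary production, secondary production and loss, with reaction orders p and q. Let k₂ change with BRICHOS, and check the residuals.

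Finally, integrate both production terms for the untreated reaction and report the secondary share with its uncertainty. If the fit holds, attribute the lower peak to reduced secondary nucleation.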